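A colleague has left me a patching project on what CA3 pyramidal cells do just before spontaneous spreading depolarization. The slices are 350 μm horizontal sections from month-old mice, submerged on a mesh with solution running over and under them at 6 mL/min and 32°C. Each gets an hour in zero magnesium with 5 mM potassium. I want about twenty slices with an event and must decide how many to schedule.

These events arise when removing magnesium unblocks NMDA receptors and bursting tips over into a slow wave of depolarization. How often that happens depends largely on species and chamber. Submerged rat slices seldom get beyond seizure-like events, and mouse slices fed only from above yield few waves.

Mine are from mice and have flow on both faces, so the usual expectation of about 80% applies. Twenty divided by 0.8 gives 25 slices. I will schedule those, add spares for lost seals, and run the protocol as written, tracking my yield as I go.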